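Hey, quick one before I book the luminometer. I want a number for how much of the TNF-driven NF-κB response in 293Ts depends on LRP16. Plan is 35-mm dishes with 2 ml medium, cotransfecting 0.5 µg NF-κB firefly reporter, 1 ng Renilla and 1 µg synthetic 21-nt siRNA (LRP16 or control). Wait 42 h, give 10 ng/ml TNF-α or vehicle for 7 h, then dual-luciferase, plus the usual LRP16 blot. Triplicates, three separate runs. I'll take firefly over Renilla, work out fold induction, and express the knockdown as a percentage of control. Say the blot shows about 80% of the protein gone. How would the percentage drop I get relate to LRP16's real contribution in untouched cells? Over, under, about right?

Let's start with what differs between our two arms besides LRP16. Could the siRNA lower p65, p50 or expression generally? We have about 75 pmol in 2 ml, or roughly 40 nM, an ordinary dose, and 21-mers provoke little interferon response in 293Ts. Transfection stress is shared with the control, while Renilla and the vehicle comparison largely remove general expression changes. A sequence-specific hit on the pathway wouldn't cancel, but it would have to be substantial to explain a large drop. That is possible, though nothing here makes it the likeliest reading.

Next, we're comparing normal LRP16 with reduced LRP16, and the leftover protein still works. If the response scales with protein, we capture about four-fifths of the contribution, so a 40% drop would mean roughly 50% dependence. If a little LRP16 goes a long way, we miss more. Cotransfection narrows the gap, because reporter-bearing cells usually also received siRNA and may be more depleted than the whole-dish blot suggests.

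Finally, fold induction assumes that the baseline is a neutral denominator. If LRP16 also supports basal NF-κB activity, we divide away some of its effect. Halving both basal and stimulated signals would leave the fold unchanged, so we should also inspect those values separately.

We should therefore expect the right ballpark, most likely somewhat under the real contribution. Book the luminometer, and report the drop as the effect of about 80% knockdown on the reporter response, without scaling it up. A second siRNA or a resistant rescue construct would secure the attribution to LRP16.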